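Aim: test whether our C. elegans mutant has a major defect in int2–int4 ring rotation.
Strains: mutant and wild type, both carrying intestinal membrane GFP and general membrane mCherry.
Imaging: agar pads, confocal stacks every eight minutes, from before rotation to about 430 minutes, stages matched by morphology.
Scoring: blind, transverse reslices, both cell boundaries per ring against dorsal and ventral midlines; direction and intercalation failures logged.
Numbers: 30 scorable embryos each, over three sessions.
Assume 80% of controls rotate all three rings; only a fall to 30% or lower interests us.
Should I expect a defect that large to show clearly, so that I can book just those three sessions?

At the rates you specify, you would expect about 24 of 30 controls and at most 9 of 30 mutants to rotate all three rings. That gap of 50 percentage points has a standard error of about 11 points, giving better than 95% power in a conventional two-sided comparison. Even a control rate nearer 70% would leave reasonable power, so more embryos would add little for the effect you care about.

The main measurement risk is confusing movement of the whole embryo with rotation of the rings. Scoring both cell boundaries against the dorsal and ventral midlines addresses this, with the general membrane marker supplying landmarks outside the intestine. Eight-minute intervals might miss brief intermediates, but your outcome depends on where the boundaries end up. Logging direction and intercalation failures also separates reversed rotation from rings that never assembled properly.

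Slower development in the mutant could mimic failure at a fixed time, but matching stages by morphology deals with that. Twitching becomes troublesome around the end of your window, so most of the recording precedes it, and your target already counts only scorable embryos. Pad compression and illumination are shared by both strains, and any serious general disturbance would show in the controls. Ten scorable embryos per strain per session is a plausible load with several embryos on each pad.

A fall to 30% or lower should show clearly with this design. Book the three sessions.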